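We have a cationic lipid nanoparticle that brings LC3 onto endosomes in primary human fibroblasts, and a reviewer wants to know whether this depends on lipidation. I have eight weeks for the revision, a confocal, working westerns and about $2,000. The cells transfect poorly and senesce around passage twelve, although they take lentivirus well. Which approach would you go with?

I would knock out ATG7 with lentiviral CRISPR in pooled cells and stain endogenous LC3. This tests lipidation directly, avoids spending passages on clones and should fit your budget.

1. In weeks 1 and 2, prepare virus from an all-in-one Cas9 vector, using two ATG7 guides and a nontargeting control.
2. In weeks 3 and 4, transduce your earliest passage, select with puromycin (usually 1 to 2 µg/mL) and allow 10 to 14 days for protein loss. Confirm that ATG7 and LC3-II are depleted, even after chloroquine.
3. In weeks 5 and 6, run three nanoparticle experiments, scoring LC3 on EEA1 or LAMP1 compartments blind. Subtract each pool's vehicle baseline, since knockouts accumulate LC3-binding p62 aggregates. Check that particle uptake is unchanged. This leaves two weeks spare.

In parallel, transduce GFP-LC3B and its nonlipidatable G120A mutant separately, at low expression, into control and knockout pools. Diffuse G120A in control cells alone is inconclusive, because endogenous lipidated LC3 might outcompete it, though this is untested for nanoparticles. If only wild type in control cells responds, that supports a lipidation requirement. If both reach endosomes in knockouts, lipidation is dispensable.

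If editing is incomplete or the knockout pools senesce, lentiviral ATG4B C74A blocks lipidation within days, but gives weaker evidence because it also sequesters unlipidated LC3.

Avoid relying on wortmannin or ULK1 inhibitors, since LC3 conjugation onto endosomes can bypass their targets. For the same reason, report any lipidation dependence without claiming canonical autophagy.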